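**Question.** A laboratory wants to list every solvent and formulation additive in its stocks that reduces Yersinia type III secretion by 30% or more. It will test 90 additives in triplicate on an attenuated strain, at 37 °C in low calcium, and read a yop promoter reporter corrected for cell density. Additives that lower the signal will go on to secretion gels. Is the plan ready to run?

**Model answer.** An indirect outcome decides which samples get examined. If that outcome needs only a little activity, substantial losses will pass as normal. Yeast, similarly, can grow on an amount of spliced marker product that barely registers on a blot.

Here, residual secretion can maintain full yop expression, probably because feedback requires a block of roughly 70%. The list would be too short, and interfering additives would be cleared for use.

The plan therefore needs changing. Inhibition of 30–50% can leave the reporter unchanged, which a gentler cutoff is unlikely to fix. Measure secretion directly for all 90 additives, using nitrocefin to detect YopM–β-lactamase in supernatants. Include vehicle and secretion-null controls, exclude toxicity and enzyme inhibition, and confirm reproducible decreases on gels.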